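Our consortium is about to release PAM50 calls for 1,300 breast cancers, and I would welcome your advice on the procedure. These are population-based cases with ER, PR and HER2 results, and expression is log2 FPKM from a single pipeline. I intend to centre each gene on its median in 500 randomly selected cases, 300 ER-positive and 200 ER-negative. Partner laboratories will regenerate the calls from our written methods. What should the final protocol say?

Centring on an ER-balanced random subset is standard, but even 500 cases will leave your calls dependent on which ones were selected. Many tumours have nearly identical correlations with two centroids, and a tiny movement in the medians reverses their order. A partner making a fresh selection could disagree with you on several dozen patients. Sharing a seed would only preserve one arbitrary selection.

I would write the protocol as follows.

First, use your proposed medians to classify all 1,300 cases by highest Spearman correlation, and regard these calls as temporary. State the 60% ER-positive proportion, because changing the mix can matter more than changing the draw.

Second, return to the uncentred log2 values and compute each gene's mean within each temporary subtype. Include every case, whether or not it was among the 500.

Third, add the subtype means and divide by the number of subtypes. If Normal-like is rare or disappears in some runs, use (Luminal A mean + Luminal B mean + HER2-enriched mean + Basal-like mean) / 4. This is the key step. Do not weight by group size, or your largest subtype will dominate the reference.

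Fourth, subtract that reference from the uncentred values and classify again. A handful of different temporary calls has little effect on these means, so independent runs should now differ on only about 1% of cases.

Fifth, verify this by running everything from about ten starting selections and tabulating pairwise agreement. Small standard errors on the medians cannot tell you how many labels will flip. Mark any case that still changes or has a narrow lead over its second centroid.

Release the reference with the calls, noting that it suits only data quantified and normalised like yours. Describe the result as more reproducible, since stability alone does not show biological accuracy and support for improved prognosis remains thin.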